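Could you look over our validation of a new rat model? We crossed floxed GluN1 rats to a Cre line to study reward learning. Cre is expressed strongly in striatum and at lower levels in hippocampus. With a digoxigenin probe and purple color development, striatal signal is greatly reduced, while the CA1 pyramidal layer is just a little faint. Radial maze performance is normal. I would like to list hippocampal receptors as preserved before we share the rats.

Judging preservation from staining and behavior can miss loss in roughly half the neurons, because color develops nonlinearly and the remaining cells may handle the maze. Your rats' fraction needs measuring.

Patch CA1 neurons from several mutants and floxed controls near −77 mV, without magnesium, with 15 µM glycine and GABA blockers. Count cells as negative when they show only fast events that 20 µM NBQX eliminates. Positive cells, including essentially all controls, should retain slow events sensitive to 50 µM D-AP5. Report negatives over cells tested. Until then, list "possible substantial mosaic deletion."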